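On an exon array, a gene segment can look skipped simply because its gene became more active. Splicing is scored by subtracting the whole gene's change from the segment's. When the gene-level algorithm overstates changes, probably by favouring bright probes, the subtraction leaves a false signal.

In protein pull-downs, captured partner is often divided by the bait protein left on the beads. Yet more bait can survive harsh washes when its partner binds, so division flatters weakly binding mutants. Both adjustments import the behaviour of something presumed to be a neutral benchmark.

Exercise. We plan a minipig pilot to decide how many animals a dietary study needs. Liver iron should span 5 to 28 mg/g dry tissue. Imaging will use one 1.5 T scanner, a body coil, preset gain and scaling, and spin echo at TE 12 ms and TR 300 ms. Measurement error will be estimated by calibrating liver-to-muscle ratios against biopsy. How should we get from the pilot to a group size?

Solution. Muscle occupies the place of the gene estimate and the recovered bait. Those distort an effect in one direction, while muscle mainly widens its uncertainty, so the thing to inspect here is residual scatter. Preset scaling leaves little shared error to cancel. Since required group size grows in proportion to total variance, noise from muscle would commit us to unnecessary animals.

Choose the measure before counting animals. With short TR, steady settings and iron below about 34 mg/g, expect plain liver signal to beat the ratio, by a margin that the pilot must establish. Fit ln(biopsy iron) = a + b × S, where S is the mean of a 10 × 10 mm homogeneous liver region. Repeat with the ratio, and compare errors by omitting one animal at a time. Unless muscle lowers the error, calculate group size from the between-animal variance of the liver-only estimates.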